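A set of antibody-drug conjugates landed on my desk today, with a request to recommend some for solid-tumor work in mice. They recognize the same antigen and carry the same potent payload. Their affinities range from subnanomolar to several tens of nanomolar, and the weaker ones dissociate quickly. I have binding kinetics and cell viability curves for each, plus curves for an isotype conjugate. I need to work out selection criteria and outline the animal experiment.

Most people would begin by crossing off whatever kills no better than the isotype. It sounds like the mildest possible filter, but I could lose the best candidate that way.

A potent conjugate kills cultured cells without binding them, through pinocytosis or released payload. The isotype IC50 tells me where that happens, so I can use it as C in occupancy = C/(C + Kd). If Kd is twenty times C, only about 5% of the target is occupied, leaving avidity aside. Overlapping curves would then tell me almost nothing. A dish also hides the costs of tight binding, namely trapping around tumor vessels and faster clearance through the target.

So I will first ask whether each antibody internalizes, whether it still binds cells specifically once conjugated, and whether the preparation is of good quality. Binding titrations must extend well above Kd. Everything that passes goes forward, and if mice are scarce I will keep a range of affinities and epitopes. Viability curves, with isotype and antigen-negative controls, will serve to characterize payload sensitivity and background.

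Next I will match drug loading and give equimolar doses, with an isotype arm to show that activity in animals needs the target. A high dose may flatten every tumor, so I will keep cutting it about threefold until the groups part. Measurements must continue for six to seven weeks to catch rebound.

To see why they differ, I want human IgG staining in tumors at 24–72 hours and blood levels for three weeks or more. One week could miss late clearance.

My final pick will rest on durable low-dose control and tolerability, since even the most effective conjugate might need another payload. I cannot assume the weakest binder wins. The evidence is slim, sets no optimal Kd, and may not extend to sparse antigens, blood cancers, or payloads without bystander activity.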